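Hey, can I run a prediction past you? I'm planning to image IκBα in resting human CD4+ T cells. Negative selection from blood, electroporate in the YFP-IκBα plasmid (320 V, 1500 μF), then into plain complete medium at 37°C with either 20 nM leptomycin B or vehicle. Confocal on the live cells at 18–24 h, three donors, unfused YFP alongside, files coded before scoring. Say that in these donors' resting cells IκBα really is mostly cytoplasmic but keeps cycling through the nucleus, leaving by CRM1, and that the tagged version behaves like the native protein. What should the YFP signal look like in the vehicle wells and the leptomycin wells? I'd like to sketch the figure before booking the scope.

The pulse is what caught my eye, since electroporation and cytosolic DNA can both nudge NF-κB, and you want these cells resting. To spoil the picture, though, that would have to keep IκBα degraded or nuclear in most cells nearly a day later. A brief stress response should fade within hours, the plasmid keeps supplying fresh protein, and you're giving no TCR stimulus or mitogen to sustain activation. Both arms also get the same pulse, so I wouldn't expect it to change your figure.

For vehicle, draw a bright, thin ring or crescent of cytoplasmic YFP around a large, dim nucleus. Resting T cells have very little cytoplasm, so keep that rim narrow. For leptomycin B, draw a filled, bright nucleus with a weaker rim, because import continues while CRM1 export is blocked. Unfused YFP is small enough to diffuse through the pores and should fill both compartments with or without drug.

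Brightness will vary between cells, but the fusion's nuclear-to-cytoplasmic ratio should rise clearly with leptomycin in all three donors.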